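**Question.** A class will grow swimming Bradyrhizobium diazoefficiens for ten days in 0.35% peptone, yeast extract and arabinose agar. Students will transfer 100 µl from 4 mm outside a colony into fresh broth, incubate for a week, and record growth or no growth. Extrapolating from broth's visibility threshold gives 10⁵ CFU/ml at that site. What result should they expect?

**Model answer.** The density comes from a rule for another medium, and such rules mislead when the new medium differs in a property they rely on. Here clear agar actually holds about 10⁷ CFU/ml at 4 mm, and 10⁸ between colonies, probably because haze hides cells and some swim ahead. That hundredfold underestimate would spoil a count based on narrowly chosen dilutions.

To change this prediction, however, the error would have to decide whether the tube receives viable cells at all. The students record only growth or its absence. The estimate gives 10⁴ cells per transfer, and the realistic density gives 10⁶, either of which is ample to start a culture. They should expect growth, and can make the transfer as planned, with no dilution series or density measurement.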